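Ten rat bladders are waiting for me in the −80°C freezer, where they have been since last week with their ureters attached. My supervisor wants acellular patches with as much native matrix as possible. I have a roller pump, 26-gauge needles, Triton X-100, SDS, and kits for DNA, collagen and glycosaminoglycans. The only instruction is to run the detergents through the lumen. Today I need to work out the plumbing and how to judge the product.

My first thought was to use the urethra as the drain and let the swelling help the detergent soak in. But filling works against both my aims. I should expect two or three times the leftover DNA, a thinner wall and heavy matrix losses. So the apex comes off, giving the fluid an open way out.

I will keep three bladders as native references. The others get thawed at room temperature, trimmed at the apex and needled through both ureters. At 3 ml/min, I will run 1% Triton for 6 hours, deionized water for 1, 1% SDS for 2 and water again for 24. Any ballooning means I unblock or widen the hole immediately.

Support for these settings is limited, so I will process two first and check DAPI, thickness and all three assays. Thin walls with lingering nuclei would send me back to the outlet before I touched the SDS time.

I also need dry weights, since wet-weight DNA divided by (1 − water fraction) should fall below 50 ng/mg. I will keep nuclease handy and check extract cytotoxicity before anyone seeds cells.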